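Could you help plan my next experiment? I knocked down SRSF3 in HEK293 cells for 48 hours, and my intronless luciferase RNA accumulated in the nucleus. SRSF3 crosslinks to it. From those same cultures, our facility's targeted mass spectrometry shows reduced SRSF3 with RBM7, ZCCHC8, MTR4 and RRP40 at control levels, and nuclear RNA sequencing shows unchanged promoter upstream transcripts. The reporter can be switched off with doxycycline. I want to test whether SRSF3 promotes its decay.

The usual approach is to compare half-lives after control and SRSF3 siRNA, and its weakness is that the knockdown can remove decay factors too. In HeLa, the exosome adaptor NEXT falls along with SRSF3. Your cultures, however, retain all three NEXT subunits, and its usual substrates have not accumulated. That explanation does not fit your samples, so go ahead with the standard chase.

Keep the same siRNA dose and 48-hour treatment. Add doxycycline and harvest at 0, 0.5, 1, 2, 4 and 8 hours, in three independent experiments. Measure the reporter by RT-qPCR in total, nuclear and cytoplasmic RNA, normalizing to a spike-in added per cell. You need the fractions because SRSF3 also aids export, and retention alone could raise nuclear RNA.

Fit each total RNA curve to exp(−kt), and compare half-lives using ln(2)/k. Confirm with a second siRNA as you normally would.

If the reporter lasts longer and the surviving RNA is nuclear, conclude that SRSF3 promotes its turnover. Together with the crosslinking, that supports your targeting model.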